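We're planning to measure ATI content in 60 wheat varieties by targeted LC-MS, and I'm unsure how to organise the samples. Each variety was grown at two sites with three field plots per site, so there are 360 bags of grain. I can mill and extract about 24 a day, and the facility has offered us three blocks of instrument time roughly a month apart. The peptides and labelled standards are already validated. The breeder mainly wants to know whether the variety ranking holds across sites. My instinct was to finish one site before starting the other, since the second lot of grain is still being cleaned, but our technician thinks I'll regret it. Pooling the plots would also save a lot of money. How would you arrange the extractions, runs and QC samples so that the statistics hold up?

Your technician is right: running sites separately confounds site with batch. Wait for the second lot, and keep plots separate, because they supply the error term for testing variety by site interaction.

Give each instrument block one field replicate of every variety from both sites, making 120 samples. Extract 12 varieties from both sites daily, rerandomising groupings for each block and randomising injection order.

Add a blank and two aliquots of one reference flour daily, allowing an extra day or so per block. Inject a pooled digest, frozen in aliquots, every ten samples, and calibrate each block.

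Fit a mixed model including variety, site, their interaction, field block and extraction day, and report the between-site correlation. If money is short, run two replicates and hold the third in reserve.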